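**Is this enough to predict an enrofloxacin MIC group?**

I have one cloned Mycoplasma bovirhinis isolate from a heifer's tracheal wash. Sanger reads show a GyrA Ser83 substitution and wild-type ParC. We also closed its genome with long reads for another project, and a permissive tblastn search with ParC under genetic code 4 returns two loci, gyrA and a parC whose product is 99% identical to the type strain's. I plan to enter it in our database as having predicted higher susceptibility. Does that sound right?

**Best answer:** A quick call from parC alone can mislabel isolates whose Ser80 change lies in parC′, a divergent homolog that type-strain primers miss. That requires the extra gene to be present, however. Your search of a closed genome would have revealed it, and you found only gyrA and ordinary parC, so additional primers are unnecessary.

Go ahead with your entry. The isolate's only ParC is wild type, and a GyrA Ser83 change alone does not predict low susceptibility. Just remember that you are predicting an MIC group, which does not guarantee cure.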